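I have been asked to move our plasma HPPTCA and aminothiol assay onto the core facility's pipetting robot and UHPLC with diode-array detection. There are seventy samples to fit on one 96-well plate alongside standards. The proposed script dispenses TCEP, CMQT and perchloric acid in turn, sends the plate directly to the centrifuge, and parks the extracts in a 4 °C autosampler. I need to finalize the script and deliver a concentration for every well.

The script needs a long pause after the acid. Free thiols take up CMQT in minutes, but HPPTCA is labelled by the leftover reagent only after acidification, probably because acid opens its sulfur-containing ring. That takes about five hours at room temperature, and a robot does not change the chemistry. Moving straight into the cold would give me normal cysteine peaks and far too little HPPTCA.

1. I will spike pooled plasma at 1–100 µM and include unspiked pool, using HPPTCA stock kept dark at 4 °C for under four hours.
2. Each well gets 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M TCEP, followed by a 15-minute wait.
3. The robot adds 10 µL of 0.1 M CMQT and, five minutes later, 10 µL of 3 M perchloric acid.
4. The sealed plate stays at room temperature for five hours, counted from the last well acidified. I must allow no cooling, neutralization or cleanup here.
5. I will spin at 12,000 × g for ten minutes at 4 °C, transferring to tubes if the plate cannot take that force. The finished derivative can queue at room temperature for 48 hours.
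6. My starting separation is C18 with 0.1 M trichloroacetic acid at pH 1.7 and 11–40% acetonitrile over eight minutes, read at 355 nm. HPPTCA should precede the aminothiols.
7. I will calibrate by peak height after subtracting the pool's own signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
8. For identity, cysteine, cystine and pyridoxal phosphate alone should give no matching peak, while sodium hydroxide pretreatment of plasma ultrafiltrate should remove it and raise cysteine.

The five-hour figure comes from just one laboratory, and temperature was not optimized. Before committing the samples, I will follow one plate-made preparation hourly and again the next day, then set the pause so that every injection comes after the peak stops growing.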